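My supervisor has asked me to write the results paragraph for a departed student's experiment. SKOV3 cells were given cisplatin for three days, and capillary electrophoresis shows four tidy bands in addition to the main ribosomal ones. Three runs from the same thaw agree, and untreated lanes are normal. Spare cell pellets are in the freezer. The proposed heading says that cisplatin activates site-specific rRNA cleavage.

I cannot support that heading yet. I would expect a smear from clean cells on chemotherapy, and Mycoplasma can change that into bands like these. One contaminated thaw would affect all three runs, even with normal untreated lanes.

I will send the spare pellets for Mycoplasma PCR today. Meanwhile, my draft will mention possible contamination and propose no mechanism. If they test positive, I will redo the treatment in verified clean cells, where a shift to smearing would point to infection. Apoptosis remains possible, but I will pursue specific cleavage only if uninfected cells give the bands.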